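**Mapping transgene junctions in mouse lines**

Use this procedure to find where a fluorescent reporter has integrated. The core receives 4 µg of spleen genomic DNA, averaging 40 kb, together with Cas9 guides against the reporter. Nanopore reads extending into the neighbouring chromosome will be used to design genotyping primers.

Targeted reads originate where adapters join freshly cut, phosphorylated ends. In amplified cDNA, numerous background 3′ hydroxyls apparently capture adapters too and require ddGTP blocking. This long DNA carries only about 3 × 4 ÷ 40 = 0.3 pmol of ends, so the ordinary workflow applies.

1. Dephosphorylate to silence existing breaks, then heat-inactivate to protect later cuts.
2. Cut with the PAM sides facing outward, since reads mostly travel that way.
3. Add dA tails and ligate, making the cuts readable.
4. Wash away free adapter, sequence, and align the flanks to locate the insertion.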